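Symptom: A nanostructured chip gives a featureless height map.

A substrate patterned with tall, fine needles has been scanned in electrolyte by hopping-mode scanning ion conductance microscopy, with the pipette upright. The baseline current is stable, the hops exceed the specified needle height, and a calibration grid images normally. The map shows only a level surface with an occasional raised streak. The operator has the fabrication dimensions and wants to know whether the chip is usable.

Cause: The instrument stores a height only when a surface reduces the ion current to the setpoint. A wall running almost parallel to the pipette obstructs very little current, so the probe can descend beside a needle and record the floor. Although tip convolution predicts widened peaks, the whole height can be lost. Bent needles present their sides to the opening and may account for the streaks. Do not reject the chip on this map.

Take the following steps.

1. Assess detectability. For height H, the wall angle from vertical is arctan[(base width − tip width)/(2H)]. Expect an almost flat trace if this is a few degrees and the apex is no wider than the aperture and well below the pixel spacing. Smaller pixels sample the apex better but leave wall sensitivity unchanged.

2. Tilt both the pipette and its hopping axis so that the opening faces the walls more directly. This is the change that matters most. An angle θ of about 33° above the substrate is a reasonable start.

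3. Set hops larger than H/sin θ for isolated needles. Allow for a shadow of length H/tan θ behind each, and rotate the sample to reach hidden faces.

4. Correct the slope and rotate the data into substrate coordinates, since needles resemble steps in the raw image. Height equals w sin θ + u cos θ, where w points back along the pipette and u is perpendicular to it and upward.

5. Compare spacing and shape with electron micrographs. Measure noise on a calibration grid at the working angle, because tilting may roughly double it.

These formulas are planning estimates. Evidence for the disappearance is limited, no critical angle is established, and sideways contact has not been excluded. Try your aperture, setpoint and pixel size on a known array, then inspect it for damage.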